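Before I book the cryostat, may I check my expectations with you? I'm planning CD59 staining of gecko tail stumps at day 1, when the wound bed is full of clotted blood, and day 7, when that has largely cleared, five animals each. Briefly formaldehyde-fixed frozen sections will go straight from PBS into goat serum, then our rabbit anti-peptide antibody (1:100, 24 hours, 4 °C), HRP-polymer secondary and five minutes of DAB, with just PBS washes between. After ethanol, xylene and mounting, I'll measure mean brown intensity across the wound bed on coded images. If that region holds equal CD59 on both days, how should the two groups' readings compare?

Brown DAB product forms wherever something catalyses its oxidation by hydrogen peroxide. The intended catalyst is the HRP polymer, but the haem in haemoglobin also does this, as can peroxidases in infiltrating leukocytes. Brief formaldehyde fixation and freezing leave much of that activity intact. The sequence described has no peroxidase quench, and goat serum only reduces nonspecific antibody binding.

To distort the comparison, this background must be both substantial and unequal between days. Here it should be both. Unquenched red cells can turn strongly brown within five minutes of DAB, and they fill the measured region at day 1 but have largely gone by day 7. The product survives ethanol and xylene, and a regional mean counts it along with true staining. Even with no CD59 present at all, day 1 would look positive and appear to decline by day 7.

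The clot's own pigment could also register as brown. In thin, washed sections this is probably minor beside the DAB deposit, and a section without DAB would show its size.

With equal CD59, the day 1 group should therefore read higher, probably markedly so, falsely suggesting early upregulation. Add a quench before the serum block, such as 0.3% hydrogen peroxide in PBS or methanol for 20–30 minutes, checking that the epitope and sections tolerate it. Run adjacent sections from both days without primary antibody, and include a quenched day 1 section given DAB substrate alone to confirm that the clot no longer reacts. If it still browns, strengthen the quench or switch to alkaline phosphatase detection with levamisole and its own blank. Once those controls are clean, equal CD59 should give similar readings.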